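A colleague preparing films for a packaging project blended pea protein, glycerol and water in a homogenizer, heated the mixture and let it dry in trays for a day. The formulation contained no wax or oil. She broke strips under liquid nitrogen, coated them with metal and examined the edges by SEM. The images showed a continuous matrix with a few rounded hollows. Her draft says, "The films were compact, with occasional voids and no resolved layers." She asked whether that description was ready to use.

Her description fits the evidence, and fracture SEM is a suitable way to obtain it.

An apparently unlayered fracture deserves suspicion when a film has dried slowly from a wax emulsion. Some wax can then gather at the top and underside while the rest stays inside as globules. Because SEM mostly shows relief, those zones can seem continuous, and lipid-stained sections and checks of both faces are needed to locate the wax.

This mixture, however, had no wax or oil added. There is no emulsified lipid phase to migrate, so casting a dyed batch would add nothing. Her claim concerns compactness and voids, which relief shows well. She can finish with the ordinary checks.

1. Take strips from several independently cast films, including central and outer positions, and dry them in the same way.
2. Freeze each strip in liquid nitrogen and snap it, since a blade can smear small pores shut.
3. Mount the broken edge upward and apply a thin conductive coating.
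4. Record the full thickness at low magnification, then examine several fields more closely. Choose positions in advance so that attractive areas are not favored.
5. Measure thickness and void size with the edge facing the beam squarely. Disregard cracks that appear or grow during imaging, because they indicate beam damage.
6. Present representative images with scale bars, and state the preparation and drying conditions.

The hollows are consistent with air trapped during blending, although the pictures alone do not prove their origin. She could degas the next solution if they matter for its use. Provided that her existing images cover representative areas, the sentence can go into the report as written.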